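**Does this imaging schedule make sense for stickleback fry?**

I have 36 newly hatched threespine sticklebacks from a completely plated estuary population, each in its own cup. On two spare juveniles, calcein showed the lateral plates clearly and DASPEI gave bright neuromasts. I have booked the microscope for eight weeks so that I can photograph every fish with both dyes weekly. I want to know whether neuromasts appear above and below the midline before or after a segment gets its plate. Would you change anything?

**Best answer**

Most people would start with both dyes weekly, but repeated DASPEI reportedly labels neuromasts unreliably, so new ones could seem to arrive late.

Follow eight fish with weekly calcein alone. From the other 28, sample four fresh fish at each of seven stages. Give them calcein, then DASPEI one or two days later, image them and retire them. Order these fish by plate count to infer the sequence.

The warning is unquantified and labs' results are mixed, so check by comparing repeatedly stained spares with stage-matched siblings stained once.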